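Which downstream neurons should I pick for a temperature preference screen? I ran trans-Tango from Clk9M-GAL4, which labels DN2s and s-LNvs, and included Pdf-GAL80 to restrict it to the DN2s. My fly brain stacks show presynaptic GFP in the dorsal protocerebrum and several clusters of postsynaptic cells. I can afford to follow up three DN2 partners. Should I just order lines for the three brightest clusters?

First establish whose partners they are. Any cell with active GAL4 can produce trans-Tango signal, so your brightest cluster might lie downstream of something else. GAL80 can fail in an entire group that expresses its promoter's gene, which means s-LNvs remain candidates until you see that they lack GFP. This combination also sometimes labels DN1as, and it usually labels just one DN2.

Counterstain for PER and PDF, and identify every GFP-positive soma in each brain. Mark any s-LNv fibers, which carry PDF and climb from the accessory medulla. Next mark any DN1a arbors, which spread from anterior dorsal somata to the posterior lateral horn and around the calyx. Treat the separable fibers left over as probable DN2 fibers. If a brain has several source types, its postsynaptic cells cannot all be credited to DN2s.

Then repeat trans-Tango with an independent, narrower driver, such as a DN2 split-GAL4 whose expression you have checked in the same way. Spend your three slots on partners that recur with both drivers, even if they are not the brightest.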